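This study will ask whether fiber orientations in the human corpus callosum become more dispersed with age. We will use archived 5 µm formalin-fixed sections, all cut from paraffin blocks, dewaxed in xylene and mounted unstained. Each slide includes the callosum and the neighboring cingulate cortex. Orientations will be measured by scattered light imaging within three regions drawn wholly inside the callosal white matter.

**Preparation.** Scanning before wax removal matters when unstained gray matter is the target, because xylene leaves its orientations lost in noise in at least some thin human brain sections. White matter continues to give orientations after dewaxing. All three of our regions are white matter, and every slide is at the same preparation stage, so neither recutting nor staining is needed.

**Acquisition.** We will set the exposure below saturation on these slides and use the same illumination angles throughout. Folds, tears and knife marks will be masked by an observer unaware of donor age. Scan quality will be judged within the callosum. A noisy cingulate cortex will not be grounds for exclusion, since it contributes nothing to the outcome.

**Analysis.** We will calculate the circular dispersion of orientations in each region, treating angles 180 degrees apart as identical. The three values will be averaged for each donor and regressed on age, with the slope and its confidence interval reported. We will scan the archived slides as they are.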